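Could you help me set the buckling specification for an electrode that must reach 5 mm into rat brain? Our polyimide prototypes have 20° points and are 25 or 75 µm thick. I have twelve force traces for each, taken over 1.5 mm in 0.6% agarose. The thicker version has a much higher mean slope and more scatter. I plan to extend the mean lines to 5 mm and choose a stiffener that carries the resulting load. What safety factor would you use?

Traces like these arise as the tip cracks the gel and the shank rubs against it. Thin, sharp tips tend to drive a straight crack with little change in force. Thick or blunt ones can generate conical cracks and compact the material ahead, raising the slope by a factor of tens or more. Your thicker prototype lies where either can happen, so its mean may describe neither. A stiffener could itself promote cones by thickening the tip.

Hold off on the safety factor until you have done the following.

1. Estimate each candidate's behavior from its angle and initial contact length. Use thickness for a pointed shank and the larger cross-sectional dimension for a flat end. At 20°, expect straight cracks up to roughly 50 µm. Expect cones from a flat-ended stiffener.
2. Run pilots to the full 5 mm, including the bluntest assembly. Choose a load cell with ample headroom above the largest force.
3. Fit each trace before puncture (Ki) and afterward (Ke), then compute φ = Ke/Ki. In shallow insertions, values under about 0.3 suggest straight cracks. Higher values can mean cones or friction.
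4. Most importantly, see the cracks. Film with DiI at 2 mg/mL in ethanol, allowing seconds for staining. Look for penetration lagging travel, which accompanies cones, and for switches partway down. Classify each trial before taking means.
5. Measure pull-out force, or compare bare and lubricated shanks. Image both conditions, since lubricant may alter cracking. Friction can account for most of the load, and even a sharp probe's force can grow severalfold over several millimeters.

Base a provisional specification on the highest full-depth loads. Refine the tip if you see cones, and address the surface if drag dominates.

Results are inconsistent across laboratories, so verify these boundaries on your rig. The modes are unconfirmed in living brain, and equal stiffness does not imply equal fracture behavior, so validate the design in tissue.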